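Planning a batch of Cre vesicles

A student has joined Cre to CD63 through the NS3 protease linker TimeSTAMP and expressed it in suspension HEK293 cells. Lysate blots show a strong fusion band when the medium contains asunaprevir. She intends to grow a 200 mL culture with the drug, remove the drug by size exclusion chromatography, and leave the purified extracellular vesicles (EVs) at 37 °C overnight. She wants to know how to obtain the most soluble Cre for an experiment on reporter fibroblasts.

The production culture should receive no asunaprevir at all. Blocking the protease does load the fusion, but that fusion remains almost wholly uncut after purification, even after days of warming. Retained drug is one possible explanation, although the cause is unproven. Without inhibitor, cleavage appears slow enough for some Cre to be sorted while still anchored, and the resulting EVs contain free Cre.

The procedure is as follows.

1. Keep the main culture free of drug from transfection through purification, harvesting at about 48 hours. Grow one small culture in 3 µM asunaprevir as an uncleaved reference, and another expressing unanchored Cre. Low doses and pulses are untested and are worth adopting only if they outperform the untreated culture.

2. Where recloning is practical, also try a Synechocystis DnaB mini-intein linker, which tends to give more free cargo. Include C1A to block N-terminal cleavage and S155D to favor release.

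3. Use or freeze the purified EVs directly. Regard their cleavage as fixed, and remedy a poor batch by making another under different conditions.

4. Blot lysates and equal particle numbers for Cre. The free enzyme runs near 38 kDa and the TimeSTAMP fusion near 100 kDa. Calculate the cleaved fraction as free/(free + fusion), but select conditions by free Cre per particle, since a highly cleaved batch may hold little protein.

5. Compare aliquots after 0 and 24 hours at 37 °C to see whether this construct is an exception. Confirm that Cre resists added protease unless detergent is present.

6. Assess delivery separately at 48 hours. Endosomal escape may require chloroquine, titrated around 50 µM with viability monitored. Fusogen-bearing Cre vesicles provide a positive control.

The evidence for loading is limited to blots of one anchor and cargo, so it ranks conditions without predicting percentages. Functional delivery has been shown only for the intein design.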